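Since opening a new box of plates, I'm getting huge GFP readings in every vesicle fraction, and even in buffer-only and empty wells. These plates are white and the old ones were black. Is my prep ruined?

Your prep is almost certainly fine. Empty wells read high too, so the signal comes from the plates. White plastic reflects excitation light and can fluoresce itself, giving a large background. Those plates are mainly meant for luminescence.

Transfer the fractions to a black plate and reread them at your old settings, with buffer and empty wells alongside. If the blanks are still high, check whether the gain or filters have changed. While you find a plate, keep the fractions covered on ice, and avoid freezing them, which can rupture vesicles.

I wouldn't rescue the white plate readings by subtracting the blank, since weak fractions will be noisy and the values won't match your earlier runs.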